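A malaria parasite gene that resists disruption is easily mistaken for an essential one. Yet the technique sometimes fails on dispensable genes, and where those predominate, technical failures can outnumber true requirements, however often selection is repeated.

Likewise, crystallographers detect bound compounds as departures from an average of many crystals. Floppy protein loops also depart from that average, and can bury real binding under false hits. Both methods mistake routine irregularities for findings.

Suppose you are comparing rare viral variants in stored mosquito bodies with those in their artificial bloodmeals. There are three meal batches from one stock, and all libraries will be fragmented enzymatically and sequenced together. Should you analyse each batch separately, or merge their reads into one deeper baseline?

Either way, every deviation counts as a variant, so sparse errors over many sites can dominate. Miscopied bases are your failed disruptions or floppy loops. Merging lets one error-rich batch inflate the whole baseline and overstate the loss of diversity in mosquitoes.

Keep batches separate. Individual batches can carry surplus rare G>U calls, probably from oxidation in blood, even when nothing is sonicated.

1. Call each sample at matched depth, retaining rare variants.
2. Compare all twelve substitution types across meals and bodies, in genome orientation.
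3. Replace any meal showing excess G>U with an unaffected batch or the stock.
4. Failing that, exclude G>U in the affected frequency range from meals and bodies alike, and report diversity both ways.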